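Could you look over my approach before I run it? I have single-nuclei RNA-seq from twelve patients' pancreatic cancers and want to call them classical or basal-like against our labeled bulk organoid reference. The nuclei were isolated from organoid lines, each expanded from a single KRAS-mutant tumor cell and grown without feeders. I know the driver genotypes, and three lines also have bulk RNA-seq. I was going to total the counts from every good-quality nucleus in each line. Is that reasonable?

Yes, total them all. Pooling causes trouble when a specimen contains fibroblasts, immune cells or neighboring normal tissue, whose uneven recovery can move the profile away from its subtype. Each of your lines descends from one tumor cell and has no feeders, so there is no normal population to remove.

1. Sum the raw counts per line and quantile-normalize to the log-scale reference.

2. Model each reference gene by batch and genotype. Average the difference between your observed values and their genotype expectations, then subtract that offset from every line.

3. Restrict to the genes that defined the clusters. Impute any that are missing by averaging roughly 15 bulk neighbors chosen by cosine distance.

4. Apply the reference's centering, project into its existing embedding, and label each line from its neighbors.

Mapping between these platforms has worked unevenly in different labs, so confirm that your three paired lines fall near their bulk counterparts. For the others, look at subtype markers and correlations with the subtype centroids.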